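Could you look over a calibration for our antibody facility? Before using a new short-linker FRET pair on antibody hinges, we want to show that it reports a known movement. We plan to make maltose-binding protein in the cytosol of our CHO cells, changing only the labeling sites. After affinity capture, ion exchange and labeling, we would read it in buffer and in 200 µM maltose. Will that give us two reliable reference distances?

Change the construct first by adding W340A. MBP with an intact pocket can emerge from mammalian cells already shut, apparently around a cellular ligand that even ion exchange fails to remove. Both samples would then give the closed distance, and you might reject a good probe pair. This rests on limited observations with HEK293T material, so keep your original construct as a comparison to learn whether CHO cells do the same.

Next, raise the maltose. The weakened pocket has a Kd near 280 µM, and the bound fraction is [L]/(Kd + [L]). Your 200 µM would fill only about 40% of sites, whereas 10 mM fills 97%. Titrate the labeled mutant to verify the plateau.

Prepare one version labeled across the cleft and another behind the hinge. For each, record the donor with and without acceptor in both conditions, and correct using protein that has no acceptor site. Accept the buffer sample as open once maltose shortens the first distance and lengthens the second, saturably and by about the crystallographic amounts.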